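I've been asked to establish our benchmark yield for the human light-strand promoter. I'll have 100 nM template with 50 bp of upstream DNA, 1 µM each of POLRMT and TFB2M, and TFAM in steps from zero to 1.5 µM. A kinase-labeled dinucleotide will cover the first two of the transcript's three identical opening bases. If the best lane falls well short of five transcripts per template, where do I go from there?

Anyone would ask about inhibition by excess TFAM, but my series starts at zero and spans the expected optimum of around 300 nM.

The less visible assumption is that a scrap of RNA matching part of a repeat will be lengthened faithfully. With so few pairs and several places to make them, sequence alone can't promise this. And when a calculation sees only primed molecules, inefficient priming gets booked as inefficient transcription.

For this promoter, the dinucleotide has two known faults. It slips with the repeated nucleotide, and it can add the +4 base prematurely, probably through misalignment, leaving a dead-end trimer. I don't know how much of a shortfall that would explain, but I could waste weeks repurifying three good proteins.

My next move is therefore the RNA trimer for +1 to +3, labeled on its 5′ phosphate. Instinct would have me avoid a homopolymer and end on the first different base, but +2 to +4 primes poorly and +1 to +3 primes well, an unexplained fact about this system. I'll confirm full-length product by denaturing PAGE, add primer until the yield stops rising, and sample in the linear phase, at 5–15 minutes. Only then will I compare my figure with the expected 5–10 transcripts per template.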